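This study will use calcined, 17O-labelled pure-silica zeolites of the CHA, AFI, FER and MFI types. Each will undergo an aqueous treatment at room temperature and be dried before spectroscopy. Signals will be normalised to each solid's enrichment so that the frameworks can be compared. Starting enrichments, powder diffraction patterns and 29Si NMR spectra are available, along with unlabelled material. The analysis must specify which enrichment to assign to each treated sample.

Starting enrichments will not be carried forward through the treatment. All four frameworks exchange oxygen with liquid water at room temperature, even when hydrophobic and without detectable silanols. Ordinary water removes label from CHA and is expected to do so from the other three. Diffraction and 29Si NMR often barely change, and will serve only to assess damage.

1. As a first measure, we will try keeping labelled stocks dry and assigning aqueous work to unlabelled material wherever the label is not needed.
2. Before treating any labelled batch, we will divide a small portion in two. One half will undergo the full procedure in ordinary water, with the intended duration and agitation. The other will stay dry.
3. Both halves will be dried identically and weighed. Only dried powder will be measured, since enriched liquid water swamps the spectrum.
4. We will record short-flip-angle 17O magic-angle-spinning NMR spectra under matching conditions and divide each integrated intensity by sample mass.
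5. Retention will be the treated half's intensity per unit mass divided by the dry half's. A decrease beyond measurement scatter will count as lost label.
6. Every study sample that has been wet will be remeasured against a standard. Its enrichment equals the standard's enrichment multiplied by the ratio of sample to standard intensity, each taken per mole of oxygen.

Is this certain to protect the label? It is not. We can rely on exchange occurring in these frameworks, and on calibrated 17O NMR to give the enrichment at the time of measurement. The split comparison is a reasoned precaution rather than a proven safeguard. Dry keeping is worth trying because it avoids liquid water, but retention during storage isn't established, so stored stocks will also be measured before use. All normalisation will use the value obtained after a sample's last contact with water.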